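A sodium hydroxide trap on a rat's chamber may catch almost no radioactive carbon dioxide after a labelled dose. With the same compound on a mouse's skin, it can catch a substantial share, for reasons unknown. Anyone who drops the traps on the rat's evidence undercounts what the mouse absorbed.

Liver researchers face a similar hazard. They injure susceptible mice by withdrawing a protective drug, then restore it when weight drops. For rats this rescue often comes too late, probably because damage advances faster and weight reflects it unreliably.

The biology differs, but both protocols contain a rate that belongs to the animal they were developed in.

**Exercise**

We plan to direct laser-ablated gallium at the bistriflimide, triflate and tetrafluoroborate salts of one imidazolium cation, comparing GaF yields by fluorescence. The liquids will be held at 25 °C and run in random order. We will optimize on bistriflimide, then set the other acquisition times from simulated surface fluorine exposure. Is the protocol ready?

**Solution**

Only one class of sample is calibrated, and the rest are extrapolated from it. Wherever that is done, predictions run high for classes less responsive than the standard and low for those more responsive. The hidden rate in this protocol is GaF production per exposed fluorine, and changing the anion amounts to changing the animal. An unproductive anion would get too little time and might be reported as unreactive.

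With aluminum, this shortcut can miss by over tenfold. Triflate produces 0.07–0.10 as much AlF as bistriflimide, even where their CF₃ groups are similarly accessible, yet tetrafluoroborate roughly ties with bistriflimide on far lower exposure. For gallium, that justifies a check but supplies neither numbers nor directions. Add a high-fluence pilot for every anion, bracketed by bistriflimide at the same setting, and leave room for signals below a tenth of prediction. From each measured ratio r, set the time to 1/r times the reference when shot noise dominates, or 1/r² times when background dominates.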